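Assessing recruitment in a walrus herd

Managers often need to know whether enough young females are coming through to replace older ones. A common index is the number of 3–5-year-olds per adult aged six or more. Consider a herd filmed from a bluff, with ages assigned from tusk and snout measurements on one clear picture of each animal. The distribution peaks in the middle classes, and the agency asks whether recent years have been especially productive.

Such a peak can arise from head posture. A tusk angled out of the picture plane is shortened by the cosine of that angle, and modest angles pass unnoticed in a single picture. Each adult thereby scored as immature both enlarges the index's numerator and shrinks its denominator. Establish the ages before interpreting them.

First, draw animals at random from the entire herd, as the water's edge is rich in dependent young. Obtain roughly 40 seconds of footage on each side of the selection frame.

Second, and most important, examine many frames of each animal and keep the one in which the tusk is closest to perpendicular to the viewing direction. An adequate first picture does not excuse this search.

Third, divide tusk length by snout width for frontal views or snout depth for profiles, and apply these lower limits for females.

| Age in years | Width ratio | Depth ratio |
|---|---|---|
| 2 | 0.10 | 0.09 |
| 3 | 0.27 | 0.36 |
| 4–5 | 0.45 | 0.66 |
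| 6–9 | 0.65 | 1.05 |
| 10–15 | 0.94 | 1.59 |
| Over 15 | 1.27 | 2.13 |

Fourth, recognize calves and yearlings by size. Retain unmeasurable animals as 0–2, 3–5 or 6+ wherever appearance allows, because exclusion falls hardest on the youngest.

Finally, compare first acceptable and best frames in a subsample. Give each initial class's proportion reassigned and mean signed change with a bootstrap interval, merge unstable classes, and recalculate the index.

When only stills survive, rely on the three broad groups. Frame choice affects something like a twentieth of those assignments, against a third with eight classes. Pooling does not fully protect the index, however, since a quarter to a third of apparent 3–5-year-olds may be adults. Report that ages are probably low and the index high, and do not claim strong recruitment from the peak. These magnitudes are too poorly established to be correction factors, and natural overlap between ages persists in the best images.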